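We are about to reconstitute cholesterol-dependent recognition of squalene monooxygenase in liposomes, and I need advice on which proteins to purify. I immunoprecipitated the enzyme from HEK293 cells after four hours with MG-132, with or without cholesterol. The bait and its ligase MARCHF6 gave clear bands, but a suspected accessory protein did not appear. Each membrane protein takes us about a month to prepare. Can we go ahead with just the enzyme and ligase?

Retest the accessory protein before leaving it out. MG-132 can flatter controls while loosening real contacts: HMG CoA reductase can survive better and carry more Insig-1, yet retain less UBIAD1. That is one thinly supported case, but your enzyme is also feedback-regulated. Choose a brief cholesterol treatment from an uninhibited time course, using more cells to offset bait loss. Run vehicle and cholesterol without MG-132, beside a pair containing it. Divide accessory signal, minus background, by precipitated enzyme signal. If specific binding emerges without the drug, purify all three.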